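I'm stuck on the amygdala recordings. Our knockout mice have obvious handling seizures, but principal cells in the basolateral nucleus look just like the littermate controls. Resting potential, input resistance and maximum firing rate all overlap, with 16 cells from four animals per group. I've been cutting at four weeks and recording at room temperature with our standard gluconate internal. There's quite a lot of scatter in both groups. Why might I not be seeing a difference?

My best bet is that the seizures come from something other than principal cell intrinsic excitability, most likely altered inhibition or synaptic excitation, which your three measures would largely miss. I'd next record spontaneous and evoked EPSCs near -70 mV and IPSCs near 0 mV in the same cells, using a cesium internal with QX-314. If inhibition is reduced, record fast-spiking interneuron firing and miniature IPSCs in TTX to separate an excitability defect from a synaptic one.

Room temperature is the next suspect, because it changes channel kinetics and can hide failures at high firing rates. Move to 32 to 34 °C. Your gluconate internal is a reasonable choice for current clamp, but take firing measurements within the first few minutes, and use potassium methylsulfate if you suspect the slow afterhyperpolarization.

Age and region also need checking. If the seizures begin after four weeks, you may be cutting too early, so record around their onset. Handling seizures also needn't start in the amygdala. Check where the gene is normally expressed, and stain for c-Fos about 90 minutes after a seizure, alongside handled littermates. That shows which regions were recruited, though not necessarily the origin.

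Finally, four animals per group with that scatter can't exclude a moderate difference. Aim for six to eight, analyze with animal as a random effect, and keep to one subdivision and rostrocaudal level. Before cutting again, plot your existing data by mouse and extract rheobase, adaptation and the full firing curve, which can all shift while the maximum stays put.

If warm synaptic recordings also look normal, challenge slices with 6 to 8 mM potassium and compare the latency and rate of epileptiform bursts in amygdala, hippocampus and cortex. These mice seize when provoked, and their slices may need provoking too.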